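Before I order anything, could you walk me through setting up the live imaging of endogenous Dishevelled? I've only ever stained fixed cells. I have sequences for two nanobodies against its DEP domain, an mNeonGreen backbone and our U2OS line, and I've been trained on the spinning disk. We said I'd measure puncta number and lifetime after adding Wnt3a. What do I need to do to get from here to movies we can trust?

First establish that the nanobodies report Dishevelled without blocking it, because the DEP domain mediates Frizzled binding and signalling. Order both as mNeonGreen fusions with a flexible linker and weak promoter, plus an irrelevant nanobody control, Wnt3a, a DVL2 antibody and siRNAs against DVL1, 2 and 3.

Make stable pools and sort for dim cells, since excess probe hides puncta. Check that spots match DVL2 staining and disappear after knockdown. Binding away from the polymerising DIX domain doesn't guarantee normal assembly. These nanobodies may be harmless, but check by counting antibody-stained puncta in fixed nanobody-expressing and control cells, with and without Wnt3a. Then compare Wnt responses with parental cells, using beta-catenin accumulation at two to three hours or AXIN2 induction at about six. If both nanobodies interfere with puncta or signalling, knock mNeonGreen into DVL2 instead.

Plate on glass-bottomed dishes and image at 50 to 70% confluence in phenol red-free medium, at 37 °C with CO2 and focus lock. Let the dish settle for 20 minutes. Start with a 100x oil objective, low laser power and 100 to 200 ms exposures. Record a baseline, then add prewarmed Wnt3a to 100 to 200 ng/mL, with vehicle controls to reveal bleaching and addition artefacts.

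For counts, take stacks every two minutes for an hour. For lifetimes, take separate short movies at one frame every second or two. Endogenous puncta may be sparse and faint, and TIRF is better for membrane events. Track in TrackMate with fixed settings, flag tracks cut short by the movie, and repeat on three days.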